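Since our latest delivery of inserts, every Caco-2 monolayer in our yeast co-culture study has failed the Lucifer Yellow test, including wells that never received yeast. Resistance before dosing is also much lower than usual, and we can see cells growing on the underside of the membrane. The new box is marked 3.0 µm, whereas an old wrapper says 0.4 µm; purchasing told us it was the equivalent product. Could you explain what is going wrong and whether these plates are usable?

The pore size is almost certainly the cause, as these inserts aren't equivalent. Caco-2 cells migrate through 3.0 µm pores and grow on both faces, giving a disorganised, leaky layer. The plates aren't usable for barrier or transport data, and longer culture won't reliably rescue them.

1. Exclude all runs from this delivery, including controls. Spare wells could serve for rough yeast dose or pH pilots.
2. Reorder using the old wrapper's catalogue number, matching material and area, and ask purchasing for credit and a block on substitutions.
3. Keep flasks growing and borrow 0.4 µm inserts if possible, since differentiation takes about 21 days.
4. Before adding yeast, confirm your usual TEER and Lucifer Yellow limits. If the correct inserts also fail, test for mycoplasma and thaw a fresh vial.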